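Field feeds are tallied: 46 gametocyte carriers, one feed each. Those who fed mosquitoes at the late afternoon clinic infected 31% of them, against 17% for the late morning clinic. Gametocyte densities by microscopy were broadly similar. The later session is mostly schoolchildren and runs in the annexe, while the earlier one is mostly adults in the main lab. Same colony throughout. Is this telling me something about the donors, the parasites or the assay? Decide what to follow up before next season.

My best bet is the donors, since children often infect more mosquitoes than adults, and microscopy measures gametocytes poorly. But age, hour and room are confounded, so these data can't separate them.

First reanalyse by donor, allowing for density and mosquito batch, because a few highly infectious children could explain the gap. Run gametocyte RT-qPCR on any stored samples.

I'd then follow up with a small crossover, feeding from 12 to 15 carriers of mixed ages at both times and splitting each draw between rooms. Match starvation, lighting and time from draw to feed, and log temperatures. Darkness around the feed can raise infection in laboratory coluzzii and may in field feeds, so check whether the afternoon cups get less light before or after feeding. Add serum replacement to test donor immunity.

A room effect points to the assay, while an hour effect suggests parasite or mosquito rhythms. If a crossover isn't feasible, use one room next season and randomise appointments within age groups.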